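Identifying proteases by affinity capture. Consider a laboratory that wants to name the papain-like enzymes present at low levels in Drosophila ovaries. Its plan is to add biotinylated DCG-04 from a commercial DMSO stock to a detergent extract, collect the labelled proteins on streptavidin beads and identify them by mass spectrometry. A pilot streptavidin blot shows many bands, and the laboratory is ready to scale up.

Convert the probe to its free acid before it touches the extract. Like its fluorescent relative, standard biotinylated DCG-04 has an ethyl ester beside the epoxide, and this form can label many unrelated proteins when true targets are scarce. Harsher bead washing cannot remove proteins that carry covalently attached biotin, and adding more probe may worsen matters.

Combine 1 mM stock, water and 100 mM NaOH in a 1:8:1 ratio, giving 10 mM NaOH and 10% DMSO. Leave the mixture for one hour at room temperature and use it promptly, because prolonged exposure to base can damage the epoxide. Dilute it a hundredfold, to 1 µM, into extract containing 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Label for one hour, remove free probe and capture as usual.

Process a parallel sample preincubated for 30 minutes with 10 µM E-64, and accept only proteins whose recovery it reduces. The acid's advantage has not been quantified, and individual proteases may prefer different forms. Before scaling up, blot both forms with and without competitor.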